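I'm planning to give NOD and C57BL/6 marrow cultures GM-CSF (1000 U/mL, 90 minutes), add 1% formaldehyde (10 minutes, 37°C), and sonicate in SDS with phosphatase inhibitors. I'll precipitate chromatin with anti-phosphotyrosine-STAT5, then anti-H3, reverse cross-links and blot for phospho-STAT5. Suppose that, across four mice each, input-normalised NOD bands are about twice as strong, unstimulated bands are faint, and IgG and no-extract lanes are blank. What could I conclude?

Your final band reports phospho-STAT5 that survived both precipitations, so it should represent protein cross-linked to H3-containing chromatin. Antibody chains are an unlikely mimic, since they run near 50 and 25 kDa against roughly 90 to 95 kDa for STAT5, and your no-extract lanes are blank.

If none were on chromatin, free phospho-STAT5 would be captured first and then lost at the H3 step. It could persist if the first antibody carried over and bound the second beads, but that would also produce a band with IgG replacing anti-H3. Provided your IgG control covers that step, its blank lane dismisses this. The faint unstimulated bands also show that the signal depends on GM-CSF.

The doubling could reflect more responsive cells or more phosphorylation per cell, as well as stronger binding. Marrow composition would need a large shift to explain it all, and any of these routes still means more phospho-STAT5 on chromatin in the culture.

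You could conclude that, after 90 minutes of GM-CSF, NOD cultures have about twice as much chromatin-associated phospho-STAT5 per unit input as C57BL/6 cultures. This would not establish higher binding affinity, direct contact with H3 or occupancy of particular genes, which would need ChIP-qPCR.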